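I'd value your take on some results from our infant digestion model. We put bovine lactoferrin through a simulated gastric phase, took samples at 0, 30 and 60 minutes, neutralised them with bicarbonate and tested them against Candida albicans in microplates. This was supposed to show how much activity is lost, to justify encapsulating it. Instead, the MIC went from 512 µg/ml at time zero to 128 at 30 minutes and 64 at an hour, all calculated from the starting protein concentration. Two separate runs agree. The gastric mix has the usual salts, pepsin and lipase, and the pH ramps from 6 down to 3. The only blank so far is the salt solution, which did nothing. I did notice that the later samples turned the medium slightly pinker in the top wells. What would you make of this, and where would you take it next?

My best bet is that pepsin is releasing lactoferricin and related peptides, which are more active against Candida than intact lactoferrin. An eightfold gain is plausible, but the pinker wells need explaining first.

Assuming your medium contains phenol red, the later samples are probably making it alkaline. They need more bicarbonate, and the pH climbs as carbon dioxide escapes, which can alter both growth and lactoferrin activity. That matters less if the wells around the MIC are unaffected, so measure their pH before and after incubation. The other candidate is the enzyme preparations, which your salt blank doesn't cover.

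Next time, run the full digest alongside enzymes without lactoferrin and lactoferrin without enzymes, all through the same ramp and neutralisation. Stop pepsin with pepstatin A, including in the blanks, adjust to a measured pH of 7.0 with NaOH, and assay in medium buffered with 165 mM MOPS. Correct for the added volumes, and spike intact lactoferrin into some of the finished enzyme blank.

If only the full digest gains potency, proteolysis is your explanation. An active enzyme blank or unusually potent spike points to the digestion mixture. A gain without enzymes suggests acid has stripped iron from the protein, and if the effect disappears altogether, blame the bicarbonate.

Run the time points on a Tricine gel, looking for material around 3 kDa, and freeze aliquots for LC-MS. Adding iron back is also useful, but do it after digestion, since iron-loaded lactoferrin resists proteolysis. Activity that survives supports peptide killing. Losing it doesn't rule peptides out, as iron can suppress even fragment-rich lactoferrin, so in that case test size fractions.

Then add a two hour intestinal phase with pancreatin and bile, with its own blank. If the activity survives, gastric protection may be unnecessary or even counterproductive. If it disappears, you still have a case for encapsulation, possibly of the hydrolysate. Also try holding the gastric pH near 5.3, as young infants may digest much less than your ramp to 3 suggests.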